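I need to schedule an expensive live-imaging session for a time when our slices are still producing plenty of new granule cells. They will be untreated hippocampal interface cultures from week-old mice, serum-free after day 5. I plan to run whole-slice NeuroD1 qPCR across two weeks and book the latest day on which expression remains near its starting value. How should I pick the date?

That rule would book you too late. NeuroD1 mRNA stays level for a fortnight in these slices, although about nine-tenths of granule cell production is gone within a week. Measure doublecortin instead, normalized to ribosomal protein S12, on days 3, 7 and 15, against freshly cut day 0 slices. Expect it to halve by day 3. It shows the direction but understates the loss, so don't treat it as the fraction of neurogenesis remaining. Book the microscope for the first few days of culture, as early as your preparation allows.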